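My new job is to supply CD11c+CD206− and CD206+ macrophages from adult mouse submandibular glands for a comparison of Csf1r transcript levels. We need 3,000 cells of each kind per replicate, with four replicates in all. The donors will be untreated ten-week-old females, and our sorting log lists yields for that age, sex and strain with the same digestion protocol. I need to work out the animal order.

Would the logged yields mislead me? They could after anti-CSF1R, which strongly reduces CD11c+CD206− cells and has effects on CD206+ cells that vary between labs. That would call for pilot counts on our own regimen.

These donors receive no treatment, though. Csf1r is simply the transcript being measured, so the baseline yields apply.

For each subset, I'll multiply 3,000 by a safety factor of 1.5, divide by its logged yield per mouse and round up. I'll take the larger answer and order four times that many mice.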